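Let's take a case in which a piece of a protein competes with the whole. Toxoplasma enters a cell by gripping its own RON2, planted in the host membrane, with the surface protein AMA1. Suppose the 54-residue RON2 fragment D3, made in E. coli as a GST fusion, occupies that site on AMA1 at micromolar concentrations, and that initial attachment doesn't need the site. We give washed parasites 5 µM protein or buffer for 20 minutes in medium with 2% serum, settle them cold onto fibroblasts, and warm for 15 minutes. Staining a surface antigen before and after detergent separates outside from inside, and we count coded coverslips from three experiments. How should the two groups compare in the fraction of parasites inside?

Let's start with what the two-colour stain needs. It suits an invader with an abundant surface antigen that antibody cannot reach once the host membrane closes over it. Toxoplasma tachyzoites fit well, provided we fix gently enough to keep that membrane intact. The fragment binds AMA1, so it shouldn't hide a marker such as SAG1.

Preincubation relies on something less secure, which is an exposed target. Much of AMA1 waits in micronemes and reaches the surface during invasion. If we washed the fragment away, fresh AMA1 could largely restore entry. But our wash comes before treatment, so the fragment should still be there to meet new AMA1 as we warm the cells.

Could GST or bacterial contaminants block entry themselves? They would have to disable a sizeable share of parasites or host cells in under an hour. That is unlikely for a reasonably clean, buffer-exchanged preparation, and bulk that obstructs the RON2 site only after D3 binds is still targeted inhibition. Matched GST alone would confirm specificity, but its absence doesn't change our prediction.

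So we expect a clearly lower fraction inside with GST-D3 than with buffer. Treated parasites attach normally, but fewer can grip their own RON2 and form a moving junction, so more remain outside and stain before detergent. We should expect partial inhibition, because 5 µM may not saturate the site and native RON2 competes at high local concentration. Some stalled parasites may also rinse off, which would shrink the apparent difference without reversing it.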